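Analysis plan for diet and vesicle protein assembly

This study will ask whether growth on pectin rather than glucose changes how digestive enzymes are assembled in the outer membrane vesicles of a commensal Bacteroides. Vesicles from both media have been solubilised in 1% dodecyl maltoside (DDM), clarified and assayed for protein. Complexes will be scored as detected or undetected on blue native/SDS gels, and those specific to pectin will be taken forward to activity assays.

Extracts will be washed before scoring, because smearing, possibly from lipid that survives clarification, could make a shared complex appear specific to one medium. Each will be diluted approximately tenfold in cold native buffer with 0.5% DDM and restored to its initial volume by 100 kDa ultrafiltration. Protein will then be reassayed and dye added at loading.

As the benefit is not established across species, a pilot will compare washed and untreated aliquots at equal loads. Both conditions will subsequently receive identical handling, and unresolved regions will be recorded as uninterpretable.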